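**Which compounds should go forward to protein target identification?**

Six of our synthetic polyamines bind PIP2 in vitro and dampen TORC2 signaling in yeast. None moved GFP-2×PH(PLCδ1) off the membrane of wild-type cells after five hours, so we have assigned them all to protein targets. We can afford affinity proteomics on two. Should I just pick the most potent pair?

**Best answer**

Hold the order, because all six could still act on the lipid. At normal PIP2 levels, this probe can stay put despite an active binder, probably by outcompeting it.

Reclassify them with PIP2 partly lowered. Grow reporter cells carrying galactose-inducible myristoylated p110α, or its kinase-dead version, in raffinose. Induce for five hours with 2% galactose, with and without each polyamine. Tune induction so that active enzyme alone leaves intermediate labeling. CAAX-anchored p110α is too strong for this.

Count over 100 cells per condition in three or more experiments, and calculate untreated minus treated percent labeled. A bigger drop with active kinase points toward PIP2. Confirm it on probe-free dilution plates, where a tolerated dose should inhibit cells expressing soluble p110α more than kinase-dead cells on the same galactose medium.

Send compounds positive in both tests for total PIP2 measurement, which distinguishes sequestration from depletion. Favor potent double negatives for proteomics. Only neomycin underpins this assay, so include it as a control, in kanMX-free strains, and treat negatives as provisional.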